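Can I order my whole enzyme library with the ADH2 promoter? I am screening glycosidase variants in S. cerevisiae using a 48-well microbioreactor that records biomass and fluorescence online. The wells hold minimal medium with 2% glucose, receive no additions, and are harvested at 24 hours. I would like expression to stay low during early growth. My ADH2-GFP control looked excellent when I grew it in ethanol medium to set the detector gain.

Yeast consuming their own ethanol after a glucose batch express genes differently from yeast raised on ethanol. In minimal medium, ADH2 may deliver only a few percent of the expression you saw while setting the gain, so hold the order.

For a 24-hour harvest, try HXT7 first. It rises as glucose falls and peaks at about one day. SSA1 peaks nearer two days and would be the first choice for a longer run, though it responds to stress and its support is limited reporter evidence.

Run a pilot plate with all three driving GFP from the same locus and terminator, plus TEF1 and GFP-free strains. Use your screening medium, buffered with 100 mM MES. Assay glucose and ethanol in spare wells about every four hours around depletion. Divide blank-corrected fluorescence by biomass, then subtract the matching GFP-free value.

Look for a low early signal and a high absolute signal by harvest. Stable GFP lingers, so a plateau does not prove ongoing transcription. Finally, put your parent glycosidase behind the best two and compare growth and activity before ordering.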